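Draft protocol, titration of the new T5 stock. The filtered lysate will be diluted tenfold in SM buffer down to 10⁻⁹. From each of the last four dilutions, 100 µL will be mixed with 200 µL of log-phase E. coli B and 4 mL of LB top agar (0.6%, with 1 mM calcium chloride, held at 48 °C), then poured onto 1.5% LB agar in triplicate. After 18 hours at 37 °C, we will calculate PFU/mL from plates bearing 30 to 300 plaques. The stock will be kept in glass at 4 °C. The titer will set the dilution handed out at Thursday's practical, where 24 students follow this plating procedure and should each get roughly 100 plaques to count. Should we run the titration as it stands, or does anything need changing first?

A plaque tells me that one infectious unit started a spreading infection in this particular lawn, so I want to know whether anything here would suppress plaques or imitate them. T5 needs calcium for efficient infection, and SM buffer supplies only magnesium, but the top agar has calcium added where infection takes place. Some will diffuse into the base, but supplementing the overlay is ordinary practice. E. coli B is a standard T5 host, and log-phase cells should give a good lawn. Brief contact with agar at 48 °C is tolerated by both phage and host.

Could I count something that isn't a single infection? Filtration removes surviving bacteria and large debris, and any inhibitory material from the lysate will be diluted at least a millionfold. Bubbles are easily told from plaques, and real plaques will fall about tenfold with each dilution. Merging could hide some, but T5 plaques are modest in size, so 18 hours in 0.6% agar should leave them countable.

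Might I miss the countable window? Plating 100 µL of the 10⁻⁶ to 10⁻⁹ dilutions covers 3 × 10⁸ to 3 × 10¹² PFU/mL, which comfortably brackets a typical T5 lysate. Triplicates give ample precision for a target of roughly 100.

That leaves whether the number will hold on Thursday. A filtered T5 stock in glass at 4 °C should lose little over days. Plaque counts can understate the number of particles, but the students will use the same plating procedure, so the same plating efficiency applies to them. The titration measures exactly what I need to predict.

I'm confident nothing needs changing. I'll run it as written and hand out a dilution at about 1,000 PFU/mL, so that each 100 µL gives roughly 100 plaques.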